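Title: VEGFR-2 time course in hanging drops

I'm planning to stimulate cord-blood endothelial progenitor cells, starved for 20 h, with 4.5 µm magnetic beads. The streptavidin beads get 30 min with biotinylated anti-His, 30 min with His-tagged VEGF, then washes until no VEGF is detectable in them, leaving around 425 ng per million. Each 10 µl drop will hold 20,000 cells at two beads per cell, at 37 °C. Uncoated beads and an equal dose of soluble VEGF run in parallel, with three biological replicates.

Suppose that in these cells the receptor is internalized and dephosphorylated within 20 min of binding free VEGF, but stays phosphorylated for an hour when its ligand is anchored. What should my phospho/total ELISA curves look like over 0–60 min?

I'll start with the dose. Each drop holds 40,000 beads carrying about 17 ng of VEGF, or 1.7 µg/ml, so the matched soluble dose should saturate the receptor almost immediately.

Could VEGF come off the beads? The anti-His link is reversible, and releasing just 1% would give 17 ng/ml, enough to signal, so clean washes don't exclude some soluble contribution. However, dimeric VEGF has two tags, and a dense antibody coat favours rebinding. Free ligand also gives only a transient response in these cells, so leakage couldn't create a late plateau. To erase one, it would have to clear most receptors before beads engaged them. I think a boosted early peak and somewhat lower plateau are more likely, and testing supernatant from beads held for an hour at 37 °C would size that contribution.

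I also wonder about contact time, since beads must physically meet cells. Both should settle to the bottom of such a small drop in roughly five to fifteen minutes, which would blunt the rise without preventing it.

So I expect soluble VEGF to give a sharp phospho/total peak at roughly 2–10 minutes, returning near baseline by 20 and staying there. VEGF beads should rise over roughly 5–20 minutes and remain elevated through 60, though possibly below the soluble peak, because only receptors at contact sites are anchored. Uncoated beads should stay flat. The clearest separation should come at 30–60 minutes, and I would credit it to anchored VEGF.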